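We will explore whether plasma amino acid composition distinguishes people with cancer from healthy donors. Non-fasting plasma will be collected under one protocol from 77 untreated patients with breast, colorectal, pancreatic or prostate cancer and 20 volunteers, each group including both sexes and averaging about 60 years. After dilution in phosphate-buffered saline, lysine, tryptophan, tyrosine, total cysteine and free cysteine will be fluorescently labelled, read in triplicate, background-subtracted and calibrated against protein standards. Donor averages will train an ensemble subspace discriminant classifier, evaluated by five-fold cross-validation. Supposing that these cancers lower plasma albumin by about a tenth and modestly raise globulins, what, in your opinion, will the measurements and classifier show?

These labels mainly report residues in abundant proteins, so the outcome depends on how albumin differs from globulins. Albumin is rich in lysine and cysteine, supplies most plasma free thiol, and has just one tryptophan. Globulins carry several times more tryptophan per gram and broadly similar tyrosine. Replacing some albumin with globulin therefore changes composition even when total protein barely moves.

Age could imitate this shift, because albumin declines in later life. However, a fall of a tenth, roughly 4 g/L, would require an age gap of decades, and both groups average about 60. Meals are also an unlikely explanation. They move individual free amino acids by tens to hundreds of micromolar, against roughly 50 mM protein lysine and 4 mM protein tryptophan.

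Class imbalance matters more to interpretation. Calling everyone a patient already gives 77/97, or 79%, accuracy, so performance should be judged by the ROC curve, sensitivity and specificity. Imbalance does not erase the signal, though. A 4 g/L albumin shift is somewhat larger than the usual standard deviation among healthy people, roughly 3 g/L, which implies useful separation with appreciable overlap.

The measurements should consequently show a modest, coordinated cancer-associated shift. Assuming globulins rise by about 3 g/L, rough estimates are that lysine and total cysteine fall by about 5%, free cysteine falls by up to about 10%, tryptophan rises by 5 to 10%, and tyrosine changes little. Ratios such as tryptophan to cysteine should separate the groups better than overall intensity. The classifier should perform clearly above chance, plausibly with an area under the curve around 0.8 to 0.9, estimated loosely with only 20 controls. It would be detecting a real albumin-to-globulin shift shared by these cancers, which would not by itself identify tumour type or distinguish cancer from inflammatory or liver disease.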